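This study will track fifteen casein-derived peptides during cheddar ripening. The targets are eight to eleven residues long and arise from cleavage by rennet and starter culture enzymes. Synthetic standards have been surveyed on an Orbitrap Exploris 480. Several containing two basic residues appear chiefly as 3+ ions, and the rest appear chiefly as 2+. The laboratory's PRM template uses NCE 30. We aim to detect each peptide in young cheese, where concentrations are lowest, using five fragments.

A quick analysis with the template could report peptides as absent because their identifying fragments had been destroyed in the collision cell. Lowering NCE to the low twenties could still overshoot substantially.

**Prediction.** We will total Arg, Lys and His at all positions, omitting the N-terminal amine. Precursors with more charges than this total will be retained and tuned first, because a proton without a basic side chain probably allows cleavage at low energy. Short 3+ ions in this class will be provisionally assigned the mid-teens, roughly half the template value. Precursors whose charge does not exceed the total will start at 26 to 30.

The five-fragment requirement will not raise these estimates, since several informative ions can be plentiful under such gentle conditions. Precursor depletion will not be required. One peptide's 3+ optimum may lie about ten units below its 2+ optimum, but support for that figure is slight, and every target will be measured.

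**Acquisition.** Standards will be infused in groups with separate isolation windows. Every charge state will be fragmented from NCE 4 to 42 at intervals of 2, with five scans per level in randomized order.

**Selection.** Precursor-derived signals and fragments below three residues will be excluded. Replicates will be averaged and fragments ranked within each level. We will select the level maximizing the absolute intensity of the fifth-ranked fragment and verify lower signal both above and below it.

**Evaluation.** Gain will equal fifth-ranked intensity at the selected level divided by fifth-ranked intensity at NCE 30. A clear improvement requires a gain of 1.5 or more and p below 0.05 by one-sided Welch's test.

**Application.** LC-MS will establish the dominant charge states, and reference spectra will be collected at the final energies before cheese extracts are run. Moving to another instrument will require new sweeps.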